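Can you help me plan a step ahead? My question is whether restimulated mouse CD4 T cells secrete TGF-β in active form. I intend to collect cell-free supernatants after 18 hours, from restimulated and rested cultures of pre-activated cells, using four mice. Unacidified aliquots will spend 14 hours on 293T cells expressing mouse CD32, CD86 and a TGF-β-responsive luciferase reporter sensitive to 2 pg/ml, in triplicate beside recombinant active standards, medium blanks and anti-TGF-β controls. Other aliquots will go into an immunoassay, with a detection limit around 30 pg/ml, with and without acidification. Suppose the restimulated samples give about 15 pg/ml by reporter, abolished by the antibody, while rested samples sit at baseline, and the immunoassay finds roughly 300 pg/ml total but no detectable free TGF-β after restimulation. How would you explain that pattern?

The two assays first need comparing on the same scale. An active concentration of 15 pg/ml is about seven times the reporter's detection limit but only half the immunoassay's. The immunoassay should therefore miss it without acidification, even if it recognizes the active molecule perfectly. Acidification releases the latent pool, giving 300 pg/ml, of which the active portion is about 5%. Neutralization identifies the reporter signal as TGF-β rather than another Smad-activating ligand such as activin.

One possible complication is that the reporter cells activate latent TGF-β during their 14 hours with the sample. They would need to convert about 5% of it to explain the result. Efficient activation generally requires machinery such as integrin αvβ6 or αvβ8, which 293T cells express poorly, and CD32 and CD86 do not supply it. Moreover, if the assay medium contains serum, the blanks already expose the reporter to considerable latent TGF-β without producing this signal. This explanation is unlikely, and adding 300 pg/ml of latent TGF-β to rested supernatant would check it directly.

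Serum in the T cell cultures could also contribute to the total, so the acidified medium value should be subtracted before attributing all 300 pg/ml to the cells. Ordinary 10% serum would typically contribute roughly a nanogram per millilitre, so the low total suggests little serum is present. This correction could change the active percentage, but it would not create a disagreement between the assays.

The likeliest explanation is that restimulated cultures release mostly latent TGF-β together with a small active fraction, about 15 pg/ml, which only the reporter is sensitive enough to detect. No unusual molecular form is needed. The pattern supports restimulation-dependent active TGF-β in the supernatant, although it does not distinguish secretion in active form from activation shortly after release.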